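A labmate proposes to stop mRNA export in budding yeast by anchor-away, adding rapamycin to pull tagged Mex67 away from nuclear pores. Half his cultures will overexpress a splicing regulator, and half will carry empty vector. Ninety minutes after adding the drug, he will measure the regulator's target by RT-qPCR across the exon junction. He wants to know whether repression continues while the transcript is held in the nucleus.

Comparing overexpression with empty vector is the standard test, but it fails if the block has already removed most of the target. That happens to spliced RPL22B in mex67-5 cells, where a working repressor looks inactive until RRP6 is deleted. Results vary between labs, and the effect is not established for anchor-away, so he should begin with empty-vector cells, sampled before and after rapamycin.

If a severalfold fall from the treated level would still be quantifiable, he can keep his design. If that level is close to the assay's limit, he should try deleting RRP6 in the anchor-away strain, with the block alone and the deletion alone alongside. He needs to see the deletion lift the signal and a known repressor bring it down. Should either fail, a shorter treatment or different assay comes next.

If both succeed, he should verify nuclear retention by in situ hybridisation and harvest while the control has ample spliced RNA. He can then calculate 1 − (regulator/empty vector) from matched, normalised samples and compare it with repression before rapamycin.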